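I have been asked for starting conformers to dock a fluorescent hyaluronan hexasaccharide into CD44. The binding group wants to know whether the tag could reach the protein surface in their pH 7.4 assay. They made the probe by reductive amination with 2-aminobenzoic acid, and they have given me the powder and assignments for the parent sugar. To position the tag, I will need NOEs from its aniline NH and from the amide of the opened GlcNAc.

The docking depends on those two protons. If one exchanges too quickly, my tag will wander for lack of restraints, and I could mistake that for real reach.

Matching the assay pH is tempting, especially as textbook exchange rates favor 7.5 to 8. But the aniline probably still exchanges by protonation there, and the sugar amide can remain useful beyond 9. My first candidate is therefore 9.4. Only a labeled tetrasaccharide stands behind that number, so I will titrate this probe from 6 to about 10 in 95% H2O and 5% D2O, with small increments past 8.5. I will take 1D spectra at the NOESY temperature and settle wherever the weaker of the pair is clearest.

Before docking, I need proton and carbon assignments at that pH and at 6. Negligible differences would support using the conformers at 7.4. Otherwise I must warn the group that they may represent only the alkaline probe.

Residues whose shifts match the parent sugar can keep their known conformations. I will fit the opened residue to its own NOEs and three-bond couplings, and dock the resulting ensemble.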